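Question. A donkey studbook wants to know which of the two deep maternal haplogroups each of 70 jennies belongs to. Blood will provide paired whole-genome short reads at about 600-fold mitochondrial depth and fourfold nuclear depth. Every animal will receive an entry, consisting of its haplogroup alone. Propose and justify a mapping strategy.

Model answer. Fourfold coverage may sound inadequate, but the relevant molecule is covered 600 times.

Any single reference will be closer to one group, and a score that grows with distance would unfairly mark out the other. That happens with heteroplasmy: donkeys mapped to another deep lineage's reference gain mixed sites despite strict filters, so counting or filtering on those sites requires remapping to their own lineage.

Such extra calls may well appear here, but they are neither reported nor used to reject animals. Haplogroup assignment rests on many fixed differences across the coding region, and enough remain readable to separate the two branches.

One mapping is therefore sufficient. Align all 70 samples to the standard mitochondrial reference, build a tree from the coding-region consensus sequences with known representatives of both haplogroups, and record where each jenny falls.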